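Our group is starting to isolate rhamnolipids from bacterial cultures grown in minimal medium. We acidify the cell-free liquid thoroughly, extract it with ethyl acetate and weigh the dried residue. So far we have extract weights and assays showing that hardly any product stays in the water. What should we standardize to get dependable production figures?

Fix the extraction pH at 3.0, raising it with NaOH if you add too much acid. Straying far in either direction encourages a layer between the phases that seems to capture rhamnolipid, so well-stripped water can accompany a badly depleted extract.

Next, verify how much enters the ethyl acetate, preferably by HPLC. Recovery equals organic concentration times measured organic volume, divided by the mass originally in the supernatant.

This target has not been established across strains. Confirm yours with triplicates spanning pH 2 to 5, favoring high recovery and a sharp boundary.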